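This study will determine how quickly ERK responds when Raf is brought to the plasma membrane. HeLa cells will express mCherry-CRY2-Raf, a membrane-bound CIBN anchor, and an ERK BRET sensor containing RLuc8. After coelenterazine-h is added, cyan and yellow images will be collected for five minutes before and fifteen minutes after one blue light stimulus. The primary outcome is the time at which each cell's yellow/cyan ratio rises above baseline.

Onset will be estimated from recordings stimulated for 100 ms with narrowband 490 nm light, initially at 55 µW/cm², which can activate CRY2 despite being off its peak. We will avoid wavelengths around 440 nm because they can reversibly reduce RLuc8/coelenterazine-h luminescence, elevating the ratio for up to two minutes and creating a falsely early onset.

Ratios will be normalized to each cell's baseline. We will attribute a rise to ERK only if mCherry reaches the membrane and CRY2-free sensor cells, given the same substrate and pulse, show no ratio change.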